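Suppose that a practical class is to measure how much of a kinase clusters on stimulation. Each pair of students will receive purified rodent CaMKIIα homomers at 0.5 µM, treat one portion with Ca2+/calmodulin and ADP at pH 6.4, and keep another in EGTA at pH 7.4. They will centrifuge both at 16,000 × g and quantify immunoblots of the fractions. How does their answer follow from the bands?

Each holoenzyme finishes the run in either the pellet or the supernatant. If P and S are the two band intensities, corrected for the proportion loaded, the sedimented fraction is f = P/(P + S). A little protein comes down without stimulation, so the response is the ratio f(induced)/f(control), with both tubes spun identically.

That ratio reveals clustering only if the spin collects what induction produces. The condition fails for pure CaMKIIβ at 0.5 µM, whose pellet rises very little at 16,000 × g and needs 100,000 × g to show a clear change. For that isoform, a ratio near one from a microcentrifuge would mislead.

The class, however, has α. Induction strongly increases the α pellet at 16,000 × g, so the condition is met, whatever lies behind the difference between isoforms. An ultracentrifuge is unnecessary for this question. The students should incubate for 5 min at room temperature, spin both portions at 16,000 × g for 30 min at 4 °C, and report the ratio as planned.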